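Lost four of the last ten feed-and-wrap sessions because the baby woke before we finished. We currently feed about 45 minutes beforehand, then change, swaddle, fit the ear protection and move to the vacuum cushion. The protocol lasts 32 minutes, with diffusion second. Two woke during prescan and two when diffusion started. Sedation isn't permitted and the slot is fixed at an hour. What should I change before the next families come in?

Move the feed to the end of the preparation. At present you're handling the babies just as they should be settling. Change the nappy, attach the monitoring, fit the ear protection and swaddle first, then feed next to the scanner, finishing about 10 to 15 minutes before your slot. Burp, settle into the vacuum cushion and transfer once. Ask parents to time the previous feed about three hours earlier and discourage a nap just beforehand.

Young babies start in light, active sleep, which probably explains the prescan wakings. Wait for regular breathing, a relaxed face and no eye movements, often about 20 minutes after they drop off.

The diffusion wakings are probably startles from the sudden noise and vibration. Move it last, or straight after the essential structural scan if it's your main outcome, and use a quieter gradient mode if the study allows. Play recorded scanner noise during settling, gradually raising it to a moderate level, and keep gaps between sequences short.

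Starting within the first 15 minutes leaves time for one resettle, so keep a dummy and top-up feed ready, check that the baby isn't too warm, and resume at the interrupted sequence. If diffusion still wakes the next few, split it into shorter blocks, each with its own b=0 images, so a waking costs only a few minutes.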